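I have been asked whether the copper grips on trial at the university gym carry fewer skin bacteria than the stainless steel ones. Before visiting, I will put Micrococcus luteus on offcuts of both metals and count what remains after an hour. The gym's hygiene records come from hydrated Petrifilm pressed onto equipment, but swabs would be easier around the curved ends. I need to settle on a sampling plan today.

My instinct is to swab and allow a small factor for cells left in the tip. That should suit steel, where the two methods nearly agree. On copper, though, pressed film can yield 100–1,000 times more colonies. Injured cells probably recover when laid straight on gel but die during rubbing and vortexing.

So I need both methods on both metals, using separate, equal patches with the same exposure time, medium and incubation. For each metal, I will calculate G = mean log10(film count) − mean log10(swab count). Subtracting steel's G from copper's removes ordinary collection losses and leaves the copper-specific effect. I will plate all the swab liquid, and any blanks will make that gap a lower bound.

Only film counts can sit beside the gym's records, and I will compare copper with steel strictly within one method.

I cannot borrow the hundredfold figure as a correction. It rests on limited laboratory work, and Micrococcus or freshly touched grips may behave differently. I will repeat the pairing at the gym.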